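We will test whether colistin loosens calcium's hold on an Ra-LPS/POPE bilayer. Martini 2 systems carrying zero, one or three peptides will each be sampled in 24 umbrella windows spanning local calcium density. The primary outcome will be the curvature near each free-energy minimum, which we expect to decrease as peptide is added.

Curvature alone could mislead, because calcium-depleted Martini 2 patches freeze, and colistin-bearing ones freeze at milder depletion. This likely underlies the model's roughly twofold stiffening with peptide. Atomistic profiles, which are not directly comparable, soften slightly.

Before fitting, we will plot lipid A phosphate root-mean-square fluctuation for all 72 windows against an unbiased, peptide-free reference. Fitted and low-mobility windows will also be inspected for sharp spots in time-averaged water density. Comparisons containing frozen windows will be reported as confounded, and any claim about direction will require agreement from CHARMM36.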